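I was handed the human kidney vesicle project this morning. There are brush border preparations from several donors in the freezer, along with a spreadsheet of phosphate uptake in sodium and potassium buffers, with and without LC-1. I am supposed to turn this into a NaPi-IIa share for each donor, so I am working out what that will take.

What does LC-1 actually remove? It takes out NaPi-IIb and NaPi-IIc along with its advertised target, so in human tissue I would be crediting NaPi-IIa with perhaps 20–40 extra percentage points. The spreadsheet only gives me total SLC34.

I need something selective, so I'll order BAY-767 and run it beside vehicle and LC-1 on each preparation. After subtracting potassium backgrounds, I'll count what BAY-767 removes as NaPi-IIa, the further loss with LC-1 as NaPi-IIb/c, and whatever survives LC-1 as non-SLC34, dividing each by vehicle uptake.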